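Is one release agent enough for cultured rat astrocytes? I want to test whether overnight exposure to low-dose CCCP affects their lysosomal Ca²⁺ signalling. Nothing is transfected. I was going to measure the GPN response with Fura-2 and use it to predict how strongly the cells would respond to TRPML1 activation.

Run ML-SA1 as well. GPN roughly reflects what lysosomes contain, whereas an agonist response also depends on the channels. The two often track each other, but in cells overexpressing TRPML1 they go opposite ways after one hour of 10 μM CCCP: GPN down, ML-SA1 up. Whether that extends to overnight treatment of astrocytes is unknown, although CCCP does increase agonist-evoked current at native channel levels.

To find out, compare CCCP with vehicle in a minimum of three experiments. Test GPN on one coverslip and submaximal ML-SA1 on its sister, so each meets an untouched store. Do the Fura-2 imaging without bath Ca²⁺ and with 1 mM EGTA. Both vehicle signals must be distinct and below saturation. Nobody has calibrated this pairing against directly measured content.

If the changes differ, you have shown divergence, which by itself identifies neither a TRPML1 leak nor any other cause. If they match or nothing moves, sensitization may be masked, so take lysosomal current recordings before rejecting it. In either case, publish both responses and keep the agonist peak out of your store estimate.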